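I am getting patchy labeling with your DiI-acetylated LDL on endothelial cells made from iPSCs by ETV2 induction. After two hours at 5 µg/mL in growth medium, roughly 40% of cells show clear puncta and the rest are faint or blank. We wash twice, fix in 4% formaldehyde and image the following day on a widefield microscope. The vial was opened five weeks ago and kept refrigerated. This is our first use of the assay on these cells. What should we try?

Try 10 µg/mL for four hours, and stain the same cells for CD144 or CD31. Your current conditions are on the light side, but clear puncta in 40% of cells suggest that the reagent works, so the main question is whether the blank cells are endothelial. Incomplete conversion is common after ETV2 induction and is my first suspect, especially if they sit together in patches.

For the next run:

1. Use healthy, nearly confluent cells, with an unlabeled well for background and HUVECs or other primary endothelial cells as a positive control.
2. Rinse and preincubate for an hour in serum-free endothelial medium with about 0.3% BSA, since serum components can reduce uptake.
3. Label in that medium at 37°C, keeping one well under your original conditions for comparison.
4. Wash three times and image live with a Hoechst counterstain, using a rhodamine or TRITC filter for DiI. Add a green or far-red conjugated antibody for 20 to 30 minutes before those washes.
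5. Fix in methanol-free formaldehyde for 10 to 15 minutes and image again that day in PBS. Avoid detergents, alcohols and solvent-based mountants, which extract DiI.

If the blank cells lack the endothelial marker, the assay is correctly reporting a mixed culture. Enrich with CD144 or CD31 beads, or improve the induction, starting with even, single-cell seeding. If you induce iPSCs directly with doxycycline, try a nearly confluent monolayer in plain DMEM/F12 plus doxycycline for three days, since insulin and richer bases such as Advanced DMEM/F12 can lower purity. Expect some cell loss and expand afterward. This may not help in every lab, so check purity alongside your usual medium.

If they are marker positive but stay faint while the control is bright, they may be immature. Retest after another four to seven days in endothelial medium with VEGF. If labeling looks good live and deteriorates after fixation, score it live or by flow cytometry.

Suspect the vial if the positive control is also weak. Five weeks refrigerated is often fine, but lipoproteins have a short shelf life, so check the date and replace it if it has expired, frozen or aggregated heavily. A brief spin before use removes small aggregates that can be mistaken for puncta.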